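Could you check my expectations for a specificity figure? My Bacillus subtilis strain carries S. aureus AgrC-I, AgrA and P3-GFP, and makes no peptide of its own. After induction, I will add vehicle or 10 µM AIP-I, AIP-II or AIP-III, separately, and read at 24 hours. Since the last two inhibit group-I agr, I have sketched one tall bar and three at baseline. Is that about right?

Redraw it with AIP-III nearer AIP-I than vehicle. Although it inhibits in S. aureus, expect roughly 70% of the cognate increase in B. subtilis. Basal AgrA activity may also hold AIP-I to about twice vehicle, putting AIP-III around one and a half times. AIP-II should fall below vehicle, so use it for your specificity contrast.

These estimates rest on limited evidence, so pilot your construct. Plot (sample − vehicle)/(AIP-I − vehicle) from blank-corrected fluorescence per OD600, keeping negatives. Add competition wells containing AIP-I, and confirm any claim about S. aureus in that species.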